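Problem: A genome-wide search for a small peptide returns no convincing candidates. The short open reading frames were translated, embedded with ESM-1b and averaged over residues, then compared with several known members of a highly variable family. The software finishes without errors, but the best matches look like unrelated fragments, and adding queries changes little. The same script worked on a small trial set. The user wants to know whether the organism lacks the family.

Rerun the search with Manhattan distance on the original, unnormalized vectors. Compute Σ|qᵢ − xᵢ| for each query and candidate, and put the smallest values first. Euclidean distance is a reasonable substitute.

Many scripts default to cosine, which can leave a genuine family member off every query's shortlist when tens of thousands of frames compete. Small trial sets conceal this. The loss of vector length is a possible but unproven cause. Check also whether your index normalizes its inputs, since Euclidean distance between unit vectors orders hits exactly as cosine does. If only normalized vectors were saved, regenerate the embeddings.

The fix has not worked uniformly across labs, so verify it on a complete genome containing a known member. Other members should retrieve it within the top five, without counting self-matches.

If the list is still unconvincing, confirm that extraction covered 30–150 residues in all six frames. For microcins, search independently for the conserved exporter, which can point to an overlooked gene. Draw no conclusion about absence until the control succeeds.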